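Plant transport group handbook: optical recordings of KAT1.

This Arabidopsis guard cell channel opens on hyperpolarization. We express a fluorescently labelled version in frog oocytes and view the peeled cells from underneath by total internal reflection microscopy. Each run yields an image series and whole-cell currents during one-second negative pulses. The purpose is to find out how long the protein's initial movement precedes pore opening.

Membrane facing a coverslip charges through the saline beneath it, so the thinner that layer, the later the imaged channels feel a pulse. Electrode readings miss this delay.

1. Start with rigorously cleaned glass and a silicone well, so the coating can adsorb evenly.
2. Add polyethylenimine of about 750 kDa, at about 8.6 mg/mL in recording saline, and wait 30 minutes. This creates the crucial water-rich, conducting support within the roughly 100 nm excitation depth. Its positive charge is no reason to substitute albumin, which lessens sticking but barely raises the membrane.
3. Flush repeatedly with saline to clear unbound polymer, then settle the peeled oocyte into the filled well so the support never dries.
4. Time the underside response in cells stained with di-8-ANEPPS, with and without coating, to see the local voltage. It should be several times faster than KAT1's earliest movement. Otherwise, rework the coating or shrink the footprint.
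5. Cross-check rapid components by cut-open voltage-clamp fluorimetry, because this preparation has not been validated below a millisecond.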